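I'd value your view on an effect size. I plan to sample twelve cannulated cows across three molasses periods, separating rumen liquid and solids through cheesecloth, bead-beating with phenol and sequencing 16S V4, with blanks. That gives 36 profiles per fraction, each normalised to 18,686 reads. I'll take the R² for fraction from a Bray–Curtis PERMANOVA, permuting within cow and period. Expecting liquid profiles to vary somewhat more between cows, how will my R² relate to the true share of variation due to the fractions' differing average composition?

Consider first what a rumen bacterium experiences after collection. It cools, meets oxygen and is squeezed through cheesecloth, so its metabolism changes within minutes. Its 16S genes persist, however, and altering the profile requires appreciable growth or DNA loss. Hours of warm storage could do that, but prompt straining and freezing should not. Some liquid stays in the solids and some fine particles pass through, so the comparison describes the fractions as separated, which probably differ less than purely attached and free-living communities.

Unequal spread might also seem to masquerade as a compositional shift, since it can affect a PERMANOVA test. R², however, is the between-fraction sum of squares divided by the total. With 36 profiles in each fraction, the numerator depends on the distance between the two centroids in Bray–Curtis space. Extra scatter among liquid samples enters the denominator, where it belongs as real variation. It reaches the numerator only through uncertainty in the centroids.

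That uncertainty gives a small upward bias. For 72 independent profiles it would be roughly 1/71 of the unexplained share, or about one percentage point. Pairing cancels shared cow effects, while persistent cow-specific differences between fractions could raise the bias to a few points. Restricting permutations changes the p-value but leaves R² untouched.

The R² should therefore approximate the true share well, probably exceeding it by roughly a percentage point or two. Somewhat greater liquid variability will not materially inflate it. Report it as a share of total variation, with an interval obtained by resampling whole cows.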